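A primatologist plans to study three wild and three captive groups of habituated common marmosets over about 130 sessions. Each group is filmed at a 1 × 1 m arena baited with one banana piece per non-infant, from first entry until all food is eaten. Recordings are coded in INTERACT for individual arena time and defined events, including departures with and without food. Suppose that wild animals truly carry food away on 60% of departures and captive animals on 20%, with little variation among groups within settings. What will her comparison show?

Her comparison will show that wild marmosets carry food away on a much larger share of departures, about 60% against 20%. That is a gap of roughly 40 percentage points, or a threefold difference.

About 130 sessions give some 20 per group, each with several possible departures, so every group's proportion should be reasonably well estimated. With little variation within settings, the three wild groups will cluster well above the three captive groups, and the difference should be clear even with the group as the unit of analysis.

Could the gap reflect the person scoring the video? The coder would have to misclassify a large share of departures, and do so differently in the two settings. Leaving a marked arena with a piece of banana in the hand or mouth is a conspicuous, defined event that can be replayed. An occasional obscured exit might shift an estimate by a few points, but could not plausibly create or erase a gap of 40. She will find that the wild animals take food away far more readily.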